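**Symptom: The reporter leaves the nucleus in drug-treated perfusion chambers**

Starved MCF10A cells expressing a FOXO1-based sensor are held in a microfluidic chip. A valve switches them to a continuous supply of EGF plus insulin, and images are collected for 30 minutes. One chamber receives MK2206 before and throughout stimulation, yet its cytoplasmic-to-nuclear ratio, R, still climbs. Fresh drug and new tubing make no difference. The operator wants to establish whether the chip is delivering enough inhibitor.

**Likely cause:** The run ends too soon to judge delivery. For approximately an hour after this stimulus, some export occurs independently of Akt, probably through other kinases. Fully inhibited cells therefore show a passing rise before their traces fall. Increasing the dose to erase it risks off-target effects.

**Remedy:** Extend acquisition to six hours and judge suppression from about 90 minutes onward.

1. Run four chambers: unstimulated, stimulated with vehicle, stimulated with MK2206, and stimulated with ipatasertib. Pretreat with the lowest fully effective doses and collect 30-60 minutes of baseline.
2. At every frame, divide the median baseline-subtracted R in each drug chamber by that in the vehicle chamber.
3. Begin scoring once both quotients remain close to zero. Verify this time on the chip, counting from when growth factors reach the cells.
4. Report each cell's median over that window minus its baseline median.

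**If the signal stays high:** Persistent elevation does justify investigating dose and delivery. Staining for phospho-PRAS40 provides an independent check of inhibition, including during the first hour.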